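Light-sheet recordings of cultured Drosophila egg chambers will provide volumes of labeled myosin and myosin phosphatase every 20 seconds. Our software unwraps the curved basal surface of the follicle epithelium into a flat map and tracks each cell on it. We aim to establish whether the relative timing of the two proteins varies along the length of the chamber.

Sample phosphatase in a small window on each cell's medial myosin patch, and report the whole-cell basal mean beside it. The enzyme concentrates there during pulses by draining neighboring surface, so a mask spanning most of the mapped cell averages the event away.

Position the window from time-averaged myosin alone and anchor it to the cell. After bleaching correction and normalization, take timing from the peak of the local cross-correlation between channels. Use one sizing rule along the chamber. A pulsing window within a steady cell supports redistribution.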